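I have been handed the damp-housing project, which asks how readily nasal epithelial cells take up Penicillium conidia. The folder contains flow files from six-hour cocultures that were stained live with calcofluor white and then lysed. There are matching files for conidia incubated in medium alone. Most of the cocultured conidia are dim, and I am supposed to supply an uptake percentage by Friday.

Dim events arise when dye either cannot reach a conidium or binds it poorly. Epithelial cells can leave Aspergillus conidia weakly stained while still outside, so my medium-only controls could greatly inflate uptake. I don't know whether Penicillium behaves likewise, and I need to look. I will repeat the coculture with prelabeled conidia, fix it, outline membranes with fluorescent wheat germ agglutinin, and take confocal z-stacks. Counting only fully enclosed conidia as internal, I will report 100 × internal / (internal + surface-bound).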